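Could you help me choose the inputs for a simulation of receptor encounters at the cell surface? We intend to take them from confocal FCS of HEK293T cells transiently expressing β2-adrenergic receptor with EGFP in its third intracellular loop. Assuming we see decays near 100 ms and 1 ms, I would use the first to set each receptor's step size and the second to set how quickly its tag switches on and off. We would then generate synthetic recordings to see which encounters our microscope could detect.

Leave millisecond switching out of the design. For your construct, the 1 ms decay is produced by fluorescent material diffusing within the cell, even when no free EGFP is detectable. Treating it as blinking would give your simulated receptors dark periods that the decay does not represent, and could skew their step size too. I would get the inputs this way.

First, calibrate the lateral focal radius w and the axial-to-lateral ratio s at pinholes of 50 and 100 µm.

Second, describe each curve as slow planar diffusion plus fast diffusion in three dimensions:

G(τ) = G∞ + (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))]

G∞ is the baseline and N the apparent number of particles. The fast share f is usually a fifth to a third. The first bracket holds the true photophysics, with dark fraction T and a time τT close to 5 µs.

Third, accept fits on flat weighted residuals. A model with additional blinking earns almost the same adjusted R² while missing the curve systematically.

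Fourth, record a few cells at both pinholes with identical excitation. The wider one should prolong the fast decay. Millisecond blinking belongs in your simulation only if that time holds still while the slow one increases.

Fifth, refocus toward the cytoplasm. An interior source pushes f upward, from around 0.2 to around 0.4, and leaves the diffusion coefficients alone.

Once these tests agree, represent the fast intracellular diffusion as a separate 3D background. Don't make it a reservoir that feeds the surface, because it has not been established that f counts receptors. Take tag switching from T and τT, calculate D = w²/(4·τslow), and draw steps along each membrane axis with standard deviation √(2·D·Δt) for time step Δt.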